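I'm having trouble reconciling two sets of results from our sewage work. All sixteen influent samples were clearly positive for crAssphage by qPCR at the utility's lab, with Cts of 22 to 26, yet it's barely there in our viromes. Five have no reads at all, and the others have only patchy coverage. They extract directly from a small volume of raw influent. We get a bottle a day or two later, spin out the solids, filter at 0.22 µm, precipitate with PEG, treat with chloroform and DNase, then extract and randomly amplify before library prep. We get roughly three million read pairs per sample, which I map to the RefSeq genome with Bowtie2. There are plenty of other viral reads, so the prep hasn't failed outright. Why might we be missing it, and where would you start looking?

My best bet is that you're discarding much of it with the solids. CrAssphage associates strongly with sewage particles, so the utility's direct extraction captures material that your spin and filter remove. Storage and DNase can widen the gap, because their qPCR also counts free DNA and damaged virions.

Amplification bias is a close second, especially if you use phi29, which favours small circular single-stranded genomes. Reads dominated by Microviridae and similar viruses would support that. Mapping may contribute too, since the RefSeq genome represents one member of a diverse group, although strains detected by the usual assays should mostly map.

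Start by remapping with Bowtie2's --very-sensitive-local setting against a broader set of Crassvirales genomes, since that's free. Then run their qPCR on one fresh bottle, testing raw influent, pellet, filtrate, PEG concentrate before and after chloroform and DNase, and amplified product. Compare total copies through the prep, and copies per nanogram across amplification.

If it's in the pellet, elute the solids with 10 mM sodium pyrophosphate and brief sonication, and switch to 0.45 µm PES filters. If it drops during treatment, omit chloroform and process sooner. If amplification dilutes it, use a low-input library kit directly. Should recovery stay poor, sequence a direct extract alongside, and rely on qPCR for quantities.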